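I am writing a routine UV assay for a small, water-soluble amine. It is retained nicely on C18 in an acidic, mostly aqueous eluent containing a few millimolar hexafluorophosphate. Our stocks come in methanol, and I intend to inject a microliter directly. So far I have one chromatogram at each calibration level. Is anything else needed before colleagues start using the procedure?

Yes, make sure the peak keeps its shape. With so little counterion providing retention, a methanol plug smaller than 0.1% of the column's void volume can cause distortion that changes between runs, so ordinary volume rules mislead. Specify about 20 mM hexafluorophosphate and make working solutions in mobile phase. Where neither is possible, halve the injection to 0.5 µL. This guidance rests on nicotine, so confirm it for your amine by superimposing six runs of the highest calibrant, prepared as colleagues will prepare it, and looking for changing shoulders, widths or tails.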